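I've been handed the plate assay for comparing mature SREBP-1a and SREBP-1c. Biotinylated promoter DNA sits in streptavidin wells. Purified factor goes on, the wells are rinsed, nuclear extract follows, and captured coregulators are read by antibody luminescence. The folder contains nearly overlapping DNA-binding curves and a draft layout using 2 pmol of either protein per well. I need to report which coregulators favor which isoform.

More factor on immobilized DNA can mean less captured coactivator, even short of capacity and after unbound protein is removed. The evidence is slim and comes from beads, but my wells share the same arrangement. Factor shed into the extract might compete for partners here too, although that explanation is unproven.

So those binding curves can't set my doses. The recruitment optima could be several-fold apart, and 2 pmol might penalize the stronger recruiter.

My first plate will hold eight doubling steps per isoform, from 0.03125 to 4 pmol, plus factor-free wells. I'll use the final DNA coating, extract, volume, incubation and washes throughout. I need an established partner of both as my benchmark, so I'll try CBP, checking that it is measurable with 1c. Parallel wells will report a second coactivator and retained SREBP through a shared epitope.

For each isoform I'll keep the lowest dose approaching its top background-corrected CBP reading, going further if that falls at an edge. Three independent runs will then give absolute recovery and net signal per retained factor. Neither measures affinity. I'll trust differences that hold at flanking doses and by chromatin immunoprecipitation.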